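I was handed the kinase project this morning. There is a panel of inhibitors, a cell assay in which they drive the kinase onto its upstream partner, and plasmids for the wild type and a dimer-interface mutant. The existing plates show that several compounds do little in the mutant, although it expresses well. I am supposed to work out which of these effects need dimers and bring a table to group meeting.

Changing a dimer interface can loosen a drug's grip on the ATP pocket, probably through conformational coupling. That means each blank in my table has two possible explanations, missing dimers or missing drug. One control compound will not cover the panel, either. BRAF R509H binds type I inhibitors several times more weakly while sparing type II. That pattern rests on few compounds and an engineered domain, so I need my own numbers.

Binding therefore comes first and gets most of my effort. I will purify both kinase domains and titrate every inhibitor against a fluorescent ATP-site tracer, reading time-resolved FRET from a europium anti-tag antibody. The tracer could be affected too, so each protein needs its own Kd before I use Ki = IC50 / (1 + [tracer]/tracer Kd). If an IC50 lands near the protein concentration, depletion could be masking a difference, and I will repeat with less protein.

Next, is this mutant actually monomeric once drug is present? I will run kinase-domain BRET on both constructs over the full dose range of the partner assay.

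The table then needs mutant-to-wild-type ratios for Ki, dimerization EC50 and readout EC50, plus unnormalized amplitudes. Any weak binder gets a correspondingly longer dose series before I call its response absent.

I should fix my rules now. A lost response with reduced binding is marked confounded. A retained response with persistent dimers is marked inconclusive. If binding holds and dimers disappear, I can read loss as support for dependence and retention as support for independence. A cellular shift well beyond the Ki shift stays merely suggestive until I have confirmed similar occupancy in cells.

Finally, I will see whether a dimer-enhancing mutation lifts the untreated signal, and whether dimerization and readout potencies correlate across the panel. Those could show that dimers contribute, though they cannot establish necessity. If no mutant clears both the binding and dimer controls, I will present the responses and say the question is still open.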